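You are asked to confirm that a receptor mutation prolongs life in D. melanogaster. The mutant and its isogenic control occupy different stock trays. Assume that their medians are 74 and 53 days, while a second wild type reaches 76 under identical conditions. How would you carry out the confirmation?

1. Why is another cohort insufficient?

An infection may be shortening the control's life. Neither repetition nor backcrossing corrects that.

2. What should you check first?

Screen both stocks, aged past three weeks, by RT-qPCR for Nora virus, the likely but unconfirmed agent.

3. How do you then make the comparison fair?

Bleach embryos of both stocks for 3 minutes at 3%, then rinse twice. This restores lifespan in positive stocks, and is worth trying for this short-lived control even if it tests negative. Compare retested descendants alongside unbleached flies, and reject a direct aging effect if the gap closes.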